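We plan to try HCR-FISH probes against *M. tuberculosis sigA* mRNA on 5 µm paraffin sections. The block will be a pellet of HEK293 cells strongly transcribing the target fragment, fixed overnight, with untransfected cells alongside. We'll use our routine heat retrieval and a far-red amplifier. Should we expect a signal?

**Best answer:** People will warn about overfixation, but overnight is an ordinary time for a cell pellet.

The more interesting issue is whether anything stands between probe and target, since a coat that excludes a reagent makes it seem ineffective. Some contact insecticides look inactive without surfactant, probably because they cross an insect's wax poorly.

Inside tuberculosis bacilli, scarce mRNA can similarly be missed, probably owing to the capsule and mycolic acids. There, one would try digesting those layers ahead of lysozyme and heat, checking the benefit on a known transcript because labs' results are inconsistent.

That problem requires a mycobacterial envelope, however, and your RNA is made in human cells. Its bacterial sequence brings no wall with it, so it is as accessible as a host transcript. Keep your routine retrieval. If the probes are good, expect signal in expressing cells and only background in the untransfected ones.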